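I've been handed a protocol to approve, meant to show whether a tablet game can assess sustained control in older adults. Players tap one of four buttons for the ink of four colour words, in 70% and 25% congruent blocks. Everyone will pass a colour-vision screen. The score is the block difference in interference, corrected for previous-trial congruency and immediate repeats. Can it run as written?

Poor colour discrimination comes to mind first, but the screening covers that.

What bothers me is that the protocol equates one aspect of the conditions and assumes the rest. Whatever stays unequal can be scored as ability. Lung cultures given identical nanoparticle doses still differ in surface liquid depth, and deeper liquid possibly makes the cells seem slower at transport.

The unequal quantity here is how often a word needs the same button as on its last outing. That helps congruent trials selectively in the 70% block, so the game could award control points for simple retrieval.

I'll ask for an amendment. Words cue their most recent response across intervening trials, which the planned correction misses, and this can generate the entire score. The literature is mixed, so we need our own check. We'll log every word and tap, code before exclusions whether each word's last response within the block matches the required one, and add that predictor. If the congruency-by-block effect goes, we shouldn't label the score sustained control.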